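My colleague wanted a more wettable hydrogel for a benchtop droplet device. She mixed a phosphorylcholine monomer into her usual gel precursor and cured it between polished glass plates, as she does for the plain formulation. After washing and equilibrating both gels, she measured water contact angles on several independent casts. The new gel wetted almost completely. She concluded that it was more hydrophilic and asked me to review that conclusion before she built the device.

Compare the angles across independent casts with the same blotting and reading time, and accept her conclusion if the decrease is consistent. Near-complete wetting is a warning when zwitterionic brushes are grown outward from an implant, because unchecked growth can roughen it and aggravate fibrosis. Her monomer was cured within the gel, and polished glass shaped both surfaces, so there is no brush to overgrow. Wetting is also the very property her device needs. Her measurement answers her question, and she can build with this formulation.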